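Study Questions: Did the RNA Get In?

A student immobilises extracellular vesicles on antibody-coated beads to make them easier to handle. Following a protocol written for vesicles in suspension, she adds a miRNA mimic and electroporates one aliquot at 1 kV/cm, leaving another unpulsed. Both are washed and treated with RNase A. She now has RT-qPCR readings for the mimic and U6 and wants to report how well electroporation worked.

The beads were still unblocked when the mimic reached them, giving it a surface to bind that the original protocol never had.

**1. How could this mislead her?**

Some adsorbed mimic persists through cleanup in both aliquots. Calling this B and true loading L, she measures a ratio near (L + B)/B. If B were ten times L, real loading would yield just 1.1, although both tubes would seem rich in cargo. More RNase would barely help, and more washing would sacrifice vesicles.

**2. How should she repeat the experiment?**

Above all, she should block first. She suspends the washed beads in half the final electroporation buffer volume with 25 µg/mL poly(A) carrier. After 5 minutes at room temperature, she completes the volume and adds mimic to 10 ng/µL. The carrier remains, so a tailing-based assay would require a compatibility check.

Having ruled out arcing with buffer alone, she tests 0, 1 and 3 kV/cm using short pulses, expecting most loading at 3. Voltage is field multiplied by cuvette gap. Samples go promptly into 5 mM EDTA for 45 minutes on ice. One magnetic wash in Tris-EDTA containing 200 µg/mL RNase A precedes 20 minutes of rotation in fresh solution at room temperature.

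Optional freezing in that solution for three days at −20 °C removes more background but can halve U6, so she should compare fresh and frozen halves beforehand.

**3. What would justify a claim of loading?**

For identically blocked and stored samples, she calculates E_mimic^ΔCt_mimic / E_U6^ΔCt_U6. Here E is fold amplification per cycle, and ΔCt is unpulsed Ct minus pulsed Ct. Since the conditions are not widely validated, she must show that this value rises with field and that blocking reduces unpulsed signal. Spike-in-normalised beads without vesicles provide an overestimate of adsorption. Detergent plus nuclease should destroy encapsulated cargo, whereas persistent signal suggests aggregates or remaining background.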